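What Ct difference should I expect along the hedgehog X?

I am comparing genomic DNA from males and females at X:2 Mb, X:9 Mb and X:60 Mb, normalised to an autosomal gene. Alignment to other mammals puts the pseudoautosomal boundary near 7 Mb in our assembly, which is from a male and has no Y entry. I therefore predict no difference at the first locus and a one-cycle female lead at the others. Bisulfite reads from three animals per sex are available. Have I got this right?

You can't tell from those coordinates. Having no Y entry does not mean that the assembly contains no Y, and any of your loci could lie in a Y block attached to the X.

Your bisulfite reads can help. Use total coverage, including cytosines with no reads, and express it relative to each hedgehog's autosomal mean. Then average by sex in windows along the X and read off the prediction locally:

- Where females have double the male depth, they should amplify one cycle earlier.
- Where depths match, normalised Ct values should match.
- Where females have less than roughly 30% of male depth, suspect Y and expect no specific female product. In males, a single-copy target should trail the autosomal gene by about one cycle.

For the third class, check that all three males have coverage and all three females have little, then confirm male specificity by PCR. Mismapped reads can lift real Y above 30%, so keep that outcome open for borderline windows as well.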